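Anyone counting the branches of a fly neuron would assume that inactivated tetanus toxin leaves them alone. From today's reading, it can nudge branching the same way as the active toxin, possibly through residual activity, though the evidence is thin. Measured against it, a subtle change could vanish.

I also read about testing whether proteins burst washed red blood cells. Buffer alone can burst some, while added protein protects them, probably by coating surfaces. Subtracting the buffer reading then erases real activity, so albumin makes a better zero. In both cases, the control is already doing some of what the treatment is meant to do.

That brings me to my own job.

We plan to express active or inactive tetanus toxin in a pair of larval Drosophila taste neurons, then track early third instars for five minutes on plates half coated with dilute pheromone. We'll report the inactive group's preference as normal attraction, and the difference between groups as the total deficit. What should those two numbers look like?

My inactive group sits where the buffer wells and the inactivated-toxin neurons sit. If it has drifted towards the silenced group, both numbers will be too small, and I could call a good attractant weak. The match is only in the pattern, since the suspected cause in behaviour is indirect toxicity. The remedy also differs from the blood assay's, because I need a group with the extra protein left out.

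Inactive toxin can leave larvae less attracted than non-expressing controls, yet more attracted than silenced ones. I can't predict the gap for this driver and dose. I'll add background-matched larvae carrying the toxin transgene with the driver's empty landing site, run all three groups together, and estimate the differences with Tukey intervals. The new group will define normal attraction and the total deficit. If the inactive group falls in between, I'll describe it as intermediate.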